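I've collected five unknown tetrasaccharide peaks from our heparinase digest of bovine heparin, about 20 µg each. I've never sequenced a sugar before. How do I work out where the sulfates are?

Start with intact mass, then use enzymes and MS/MS to place the sulfates. Your 20 µg is roughly 20 nmol, enough for both but too little for routine NMR.

Desalt and run about 1 µg by negative-mode HILIC or ion-pair LC-MS to count sulfates and acetyls. Sulfates fall off easily, so tune for gentle conditions with a trisulfated disaccharide standard.

Next, redigest 2 µg with heparinases I, II and III and match the products to disaccharide standards. That identifies both halves. To order them, repeat on a borohydride-reduced aliquot, where the reducing-end half gains 2 Da. A resistant peak probably has a 3-O-sulfate on its reducing-end glucosamine, which is common after exhaustive digestion.

For resistant peaks, treat 1 µg with Δ4,5 2-O-sulfatase, alongside untreated and positive controls. An 80 Da loss with a retention shift puts a 2-O-sulfate on the unsaturated end, and no change suggests a free 2-OH. Glycuronidase cleavage of a separate portion supports a free 2-OH, but resistance settles nothing, since these tetrasaccharides often resist even without the 2-O-sulfate. Then run MS/MS on a highly charged or sodium-exchanged precursor to limit sulfate loss. Glycosidic fragments give sulfates per residue, and cross-ring fragments help with positions.

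Compare with published bovine heparin tetrasaccharides, since yours may well be known. Keep half of each frozen at neutral pH, and collect a few hundred micrograms for NMR if one stays ambiguous.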